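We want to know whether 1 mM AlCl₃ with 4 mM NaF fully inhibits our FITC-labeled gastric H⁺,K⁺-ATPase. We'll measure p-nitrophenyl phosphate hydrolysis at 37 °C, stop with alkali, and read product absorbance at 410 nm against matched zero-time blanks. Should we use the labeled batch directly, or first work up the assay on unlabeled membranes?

Most people would worry that FITC blocks ATP binding, but the labeled pump still hydrolyzes the substrate you've chosen.

I paused longer over mixing an inhibitor with a reporter, since a treatment that disturbs signal production can imitate a change in the protein. Aluminum fluoride strongly quenches FITC on this pump, apparently nonspecifically, and fluoride-free or unlabeled controls miss it. Conformational comparisons by fluorescence should therefore use only beryllium and magnesium fluoride against phosphate-formed E2P.

To mislead you, though, the quenching must enter your measurement. Yours is light absorbed by p-nitrophenol. The FITC may well go dim, but its emission contributes nothing to your rate. Use the labeled batch directly, subtract the blanks, and compare rates with and without inhibitor.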